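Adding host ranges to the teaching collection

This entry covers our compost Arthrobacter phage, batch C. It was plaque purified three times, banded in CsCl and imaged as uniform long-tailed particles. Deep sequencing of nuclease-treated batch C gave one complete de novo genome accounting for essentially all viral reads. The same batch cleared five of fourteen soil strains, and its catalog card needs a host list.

Ordinary dilution plating is the natural next step, and it is right here. Similar-looking phages can survive purification together, which matters when a stock's genomes are uncounted. Batch C has just one detectable genome, so mixture tests are unnecessary.

1. Plate tenfold dilutions on each cleared strain, because concentrated spots can clear without productive infection.
2. Divide each titer by that on the isolation host, to compare plating efficiencies.
3. List strains that yield individual plaques as this phage's hosts, since the assayed batch is the sequenced one.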